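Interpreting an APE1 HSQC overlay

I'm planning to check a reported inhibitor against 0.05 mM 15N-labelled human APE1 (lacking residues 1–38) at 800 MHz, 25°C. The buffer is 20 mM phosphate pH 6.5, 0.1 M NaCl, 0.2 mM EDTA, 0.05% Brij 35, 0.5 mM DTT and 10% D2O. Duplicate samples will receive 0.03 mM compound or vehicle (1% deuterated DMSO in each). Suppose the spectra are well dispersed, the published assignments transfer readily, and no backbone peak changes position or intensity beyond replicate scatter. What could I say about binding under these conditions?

The obvious reading is that the compound does not bind appreciably. A ligand occupying a pocket normally shifts nearby amide peaks in fast exchange, broadens them in intermediate exchange, or weakens them as new peaks appear in slow exchange. You would have seen none of these.

Your concentrations set the reach of that result. With 50 µM protein and 30 µM available compound, occupancy of a single site would approach 60% for very tight binding, and would be roughly 44% at a Kd of 10 µM and 18% at 100 µM. Binding in the low micromolar range or tighter should be clear at 800 MHz, whereas a Kd of several hundred micromolar could escape notice.

Could the Brij undo this by binding APE1 or altering its structure? It is present at the same concentration in the compound and vehicle samples, so any shifts it causes are shared and drop out of the comparison. To hide binding through an effect on the protein, it would have to unfold APE1 or substantially occupy or distort the site. Well-dispersed spectra that readily accept the published assignments argue against that, since unfolding would collapse the dispersion and an altered pocket would displace a cluster of peaks. A mild nonionic detergent at roughly 0.4 mM is also unlikely to do either to a soluble enzyme.

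The straightforward reading therefore holds. You could write: "No binding of the compound (30 µM) to APE1 lacking residues 1–38 (50 µM) was detected by 1H–15N HSQC in this buffer at pH 6.5 and 25°C, with no chemical shift or intensity changes beyond replicate variation." That is good evidence against binding to this construct with an apparent Kd in the low tens of micromolar or tighter under these conditions.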